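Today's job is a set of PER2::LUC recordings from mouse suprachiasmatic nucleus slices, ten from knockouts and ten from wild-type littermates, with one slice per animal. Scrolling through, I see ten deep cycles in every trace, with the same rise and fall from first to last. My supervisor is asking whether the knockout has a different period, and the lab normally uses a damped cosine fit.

Is there any reason to depart from that? There would be if I had only a few weak cycles with a shifting outline, because peaks, troughs and crossings could then give opposite genotype effects. These slices hold their waveform for ten strong cycles, so every marker advances at the same pace. I'll fit the damped cosine over one shared window, inspect the fits, and compare genotypes with a single test on one period per mouse. Then I'll send the difference and its confidence interval, taking the result at face value.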